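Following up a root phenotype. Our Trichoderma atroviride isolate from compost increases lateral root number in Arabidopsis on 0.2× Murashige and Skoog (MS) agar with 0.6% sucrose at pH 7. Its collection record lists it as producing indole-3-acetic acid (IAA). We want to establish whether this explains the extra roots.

1. Grow the isolate for 48 hours in both potato dextrose broth and our exact plate medium without agar. This comparison matters most, because known producers can branch roots on MS yet yield no detectable IAA in it, even given tryptophan.
2. Transfer mycelium to fresh medium with or without 10 mM tryptophan for 48 hours. Include uninoculated and IAA-spiked media to check background and recovery.
3. Acidify 30 mL of filtrate to pH 3, so IAA partitions into 15 mL of ethyl acetate. Extract in darkness, dry, and redissolve in 50 µL.
4. Separate 5 µL beside standards on silica in hexane, ethyl acetate, isopropanol and acetic acid (40:20:5:1). Spray with van Urk and Salkowski reagents (1:3) and heat at 90°C for seven minutes.
5. Require matching position, matching colour and strengthening with tryptophan, because other metabolites co-migrate.
6. Treat DR5::GUS seedlings with extract, solvent or IAA for 24 hours and stain, because spots do not prove activity.
7. Record broth-only positives as "production on plates unsupported". Trace or root-induced IAA remains possible.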